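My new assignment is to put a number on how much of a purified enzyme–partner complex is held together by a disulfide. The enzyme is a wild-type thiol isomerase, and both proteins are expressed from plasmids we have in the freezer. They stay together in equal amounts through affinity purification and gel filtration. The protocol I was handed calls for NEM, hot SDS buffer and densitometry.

The active site still has both of its cysteines. One would hold the partner, leaving its resolving neighbor ideally placed to undo the bond. NEM added to folded protein can apparently miss that neighbor, which then strikes during unfolding. I could lose most of the linked material that way, and a stronger or longer block would not warn me.

So I need two checks on the gel. One is the molar ratio from a reducing lane, which does not depend on bond survival. The other is a resolving-cysteine-to-alanine mutant for each active site, and I will order those primers today.

Each complex will get 20 mM NEM for 10 minutes at room temperature, followed by SDS at 95°C for 5 minutes. With matched loading, apparent linkage is 1 − (nonreduced monomer ÷ reduced monomer). If wild type falls well short of the associated fraction while a mutant with the same mobility approaches it, I will suspect cleavage in the tube.

My report will carry all three numbers, with wild type marked as a floor. The mutant cannot stand in for true occupancy, because it might freeze a transient bond.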